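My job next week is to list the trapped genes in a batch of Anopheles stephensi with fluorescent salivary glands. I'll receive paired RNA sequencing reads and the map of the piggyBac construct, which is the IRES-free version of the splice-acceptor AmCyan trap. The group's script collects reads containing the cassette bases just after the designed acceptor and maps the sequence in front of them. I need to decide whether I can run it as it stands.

A hasty verdict would condemn the script by confusing two versions of this trap. The troublesome one carries the Drosophila C virus IRES. There, host exons join a cryptic acceptor just before AmCyan, the IRES is lost, and a search tied to the designed acceptor overlooks those transcripts. With that construct I would anchor inside the reporter and work out the junction from the reads.

My map shows the version without the IRES. It lacks the cryptic site and splices as designed in this mosquito, so the bases that the script looks for will sit directly after the host exon. I have no reason to rewrite the search or add a splicing experiment.

I'll collect matches in both orientations, remove the cassette portion, and map the host portions that are at least 15 bases long. Then I'll compare the boundaries with annotated donors, allowing for insertions inside exons, and pass the candidates on for our routine flanking PCR. The script can run unchanged as soon as the files arrive.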